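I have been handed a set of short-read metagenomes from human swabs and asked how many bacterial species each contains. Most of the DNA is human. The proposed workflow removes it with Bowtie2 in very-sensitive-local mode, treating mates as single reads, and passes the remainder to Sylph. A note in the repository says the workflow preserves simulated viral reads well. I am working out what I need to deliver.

That viral check doesn't answer my question. A bacterium near the detection limit can vanish after losing very little evidence. With these settings, I should be prepared to see only about a third of the species that default filtering would leave. That expectation rests on nasal material and Sylph, so I need a measurement from my own swabs.

I'll keep the inputs under controlled access and make two T2T-CHM13 branches, one default end-to-end and one as proposed. Each will retain only intact pairs and get identical profiling. My key number per sample is 1 − (sensitive richness / default richness).

Could I just check Bray-Curtis? No, because dominant species drive it, and it hardly registers rare ones disappearing. I'll add Shannon diversity and evenness, expecting the first to fall and the second to rise.

I also can't declare the larger count correct, since residual human sequence might generate false calls. My deliverable is therefore two richness columns, the fractional loss, and a statement of which conclusions survive both filters.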